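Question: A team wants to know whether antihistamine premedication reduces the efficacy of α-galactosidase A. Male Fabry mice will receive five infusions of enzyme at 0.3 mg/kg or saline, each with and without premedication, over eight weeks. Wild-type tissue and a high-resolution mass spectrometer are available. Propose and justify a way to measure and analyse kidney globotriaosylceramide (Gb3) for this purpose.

Model answer: The antihistamine might alter lipid storage by itself, but the premedicated saline group already controls for that.

The harder issue is that the analyte's name covers numerous distinct forms. When an effect is confined to a subset, measuring across the whole set makes it seem slight. Sex differences in fruit fly brains escape notice this way: strongly enlarged male regions are split among standard compartments and absorbed into their volumes.

Here the overly broad compartment would be total Gb3. Lipid that survives treatment regardless would contribute equally to both enzyme groups. Premedication might double the residue of the responsive lipid yet shift the total by only a few percentage points, and so be wrongly judged harmless.

In Fabry mouse kidney, the responsive lipid is non-hydroxylated Gb3, whereas species bearing one or two additional ceramide hydroxyls remain near control levels. The team should acquire all three classes over roughly C16 to C26, quantify against an internal standard, normalize to protein and sum by class. The primary test should compare non-hydroxylated Gb3 between enzyme groups, each relative to its own saline control. If both reach wild-type levels, a lower dose is needed. The mono- and di-hydroxylated sums should be reported separately as substrate still in storage.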